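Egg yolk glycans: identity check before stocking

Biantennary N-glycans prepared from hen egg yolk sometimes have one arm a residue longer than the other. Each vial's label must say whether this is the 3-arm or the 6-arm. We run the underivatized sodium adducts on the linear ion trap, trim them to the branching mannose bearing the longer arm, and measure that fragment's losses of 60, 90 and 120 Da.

1. Write down which cleavage came last, because it changes the 1→6 pattern. Expect roughly 5:3.5:1 after core removal and 4:6:1 after 3-arm removal.
2. Label a vial "3-arm" only when the 90 Da loss beats both others at least fivefold, since even pure 6-arm material can make it the tallest.
3. Repeat with the cleavages swapped, because switching between those two patterns supports a longer 6-arm without implying a mixture.
4. Run a known glycan both ways too, since these empirical ratios are lightly tested and may differ between traps.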